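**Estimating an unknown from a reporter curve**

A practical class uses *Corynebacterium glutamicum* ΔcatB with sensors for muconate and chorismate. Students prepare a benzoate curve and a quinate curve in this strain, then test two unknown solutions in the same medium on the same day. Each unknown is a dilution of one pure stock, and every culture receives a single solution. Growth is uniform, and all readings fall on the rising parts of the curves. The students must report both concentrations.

Read each unknown directly from its own standard curve. Extra controls are needed when precursors share a culture, because quinate, which cannot become muconate and gives no muconate signal alone, can boost the response to benzoate in cells with QsuB. Here each culture receives only one precursor, just as the standards did, so that interaction cannot occur.

Subtract the mean fluorescence of untreated cells from standards and unknowns. Interpolate benzoate from the muconate channel and quinate from the chorismate channel, correct for dilution, and report the variation among replicates.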